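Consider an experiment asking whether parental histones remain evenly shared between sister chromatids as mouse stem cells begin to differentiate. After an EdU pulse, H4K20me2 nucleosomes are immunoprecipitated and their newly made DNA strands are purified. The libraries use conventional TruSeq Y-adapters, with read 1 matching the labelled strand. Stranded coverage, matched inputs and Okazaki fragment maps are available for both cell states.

Use the ordinary partition score, (F − R)/(F + R), taking F and R from fragments whose first read maps forward and reverse, respectively.

The sign of this score depends on which strand a library reports. SCAR-seq preparations made with IDT xGen UDI-UMI adapters are said to report the complement of the nascent strand, and their scores need multiplying by −1. Counting read 2 or sequencing the parental strand also reverses orientation. In the present experiment, read 1 matches the labelled strand, so F already represents nascent forward DNA. Negating the score would introduce an error.

For each cell state, express coverage as counts per million in 1 kb windows and smooth across 30 windows on either side. Subtract the stranded input, replace negative values with zero, and omit windows in which both strands are below 0.3 counts per million. Average the scores around initiation zones.

A profile that is negative on the left and positive on the right shows a leading-strand preference, as an H4K20me2 control from MCM2-2A cells should. A profile near zero indicates even sharing.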